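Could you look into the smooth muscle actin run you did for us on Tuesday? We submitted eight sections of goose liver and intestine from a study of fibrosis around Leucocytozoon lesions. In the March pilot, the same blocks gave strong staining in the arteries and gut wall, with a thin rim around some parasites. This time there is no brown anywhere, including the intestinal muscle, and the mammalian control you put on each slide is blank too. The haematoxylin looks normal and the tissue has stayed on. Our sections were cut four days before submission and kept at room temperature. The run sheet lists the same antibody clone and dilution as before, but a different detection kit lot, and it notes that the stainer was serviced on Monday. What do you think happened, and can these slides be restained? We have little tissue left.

This looks like a failed run on our side, and the slides can very probably be restained. The blank mammalian control points to the reagents or instrument, and four days at room temperature would not wipe out actin staining in your sections.

My first suspect is a reagent not being dispensed after Monday's service, for example through an unprimed line or a misplaced container. Next is the new detection kit, with a faulty or wrongly prepared polymer, DAB or peroxide component. Less likely are a bad antibody dilution, a changed protocol or failed retrieval heating. I can't tell which from the run sheet alone.

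I'll check the dispensing log and Tuesday's other slides first. If other antibodies worked with that kit on that stainer, the fault is probably in the actin antibody or its protocol. Mixing a drop of the HRP polymer with working DAB is another quick check, as it should turn brown promptly. I'll then stain control sections with fresh antibody, comparing the new lot with a known good one, both on the stainer and by hand. Failure only on the machine implicates the instrument, while failure with the new lot both ways implicates the kit.

Your slides will stay out of this until the controls work. With no DAB deposited, we can soak off the coverslips in xylene, rehydrate and repeat from the blocking step, leaving the haematoxylin in place. If the log confirms retrieval ran, I'd first try without repeating it, since more heat risks lifting the tissue. We'll scan all eight beforehand and try one intestinal section, using its muscle as the internal control and adding a short retrieval if it is weak.

Please don't recut yet, and send a March slide for comparison if you can. Restaining may alter intensity, so check the thin rims against the pilot before pooling any measurements.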